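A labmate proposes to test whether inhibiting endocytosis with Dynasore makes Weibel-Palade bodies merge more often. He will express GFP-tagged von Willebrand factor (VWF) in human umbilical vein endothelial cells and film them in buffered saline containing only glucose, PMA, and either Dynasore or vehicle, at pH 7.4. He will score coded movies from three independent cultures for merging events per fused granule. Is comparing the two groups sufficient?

Yes, the comparison is sound. Extra controls become necessary when anti-VWF antibody is present during stimulation. In these cells under PMA, it combines with cytochalasin E to produce a large rise in granule contacts that the drug cannot produce alone.

His readout is GFP, and his medium contains no antibody, so that interaction cannot arise. The pH is matched, and filming lets him observe merging directly.

He should calculate merging events per fused granule for each culture, compare Dynasore with its paired vehicle, and report the difference as the treatment's effect. The plan can proceed unchanged.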